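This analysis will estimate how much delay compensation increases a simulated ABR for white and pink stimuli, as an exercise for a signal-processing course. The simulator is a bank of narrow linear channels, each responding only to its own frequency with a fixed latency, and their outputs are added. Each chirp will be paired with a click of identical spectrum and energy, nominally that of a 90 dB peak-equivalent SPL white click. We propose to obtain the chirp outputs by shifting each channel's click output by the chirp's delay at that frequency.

Proceed with shifting and summing for both spectra. That shortcut misleads in normal-hearing adults near this level, where a pink chirp reduces basal responses relative to its matched click. Here, however, every channel is linear and receives only its own frequency. Click and chirp give it the same magnitude, so only its timing can differ, however the spectrum is tilted. No masking check for basal loss is needed. We will shift each channel, add the outputs, divide the summed amplitude by that for the matched click, and report the ratio as a property of the simulator.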